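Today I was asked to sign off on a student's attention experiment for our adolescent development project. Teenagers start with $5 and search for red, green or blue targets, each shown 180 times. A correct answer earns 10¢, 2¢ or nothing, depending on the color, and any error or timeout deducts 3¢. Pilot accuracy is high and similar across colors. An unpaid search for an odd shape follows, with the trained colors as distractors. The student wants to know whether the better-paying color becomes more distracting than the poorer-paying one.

The deduction for misses makes me pause. Such a fine causes trouble when a color is supposed to be costly to attend to, yet missing it costs even more. Finding that color then saves money, and its later pull gets credited to loss when reward could explain it. In that case I would move the loss onto correct answers and make misses free.

But no correct answer loses money here, and the question concerns reward size. Taking the payoff for success minus the payoff for failure gives 10 − (−3) = 13¢, 2 − (−3) = 5¢ and 0 − (−3) = 3¢. The fine raises all three equally, preserving the intended order and the 8¢ gap between high and low. Nobody benefits from holding back an answer. The schedule can stay.

So I'll approve the standard procedure.

First, we counterbalance which color gets which payment, so that a conspicuous hue cannot pass for a value effect.

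Second, we keep the 180 presentations per color in random order. With similar accuracy, successful selections should be close to equal already. We'll report training accuracy as usual.

Third, we run the shape search with high-value, low-value, unpaid and no trained distractors intermixed, making clear that color is irrelevant and payments have ended.

Fourth, we set exclusion rules in advance and average correct response times for each participant and condition. The primary test is the paired difference between high and low, with a confidence interval. Comparisons with the unpaid former target are secondary, and error rates will show whether anyone traded accuracy for speed.

Finally, we choose the sample size from the smallest difference we care about, since capture effects tend to be small.

If the high-value color slows the teenagers more, the student can read that in the usual way, as greater capture following greater reward.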